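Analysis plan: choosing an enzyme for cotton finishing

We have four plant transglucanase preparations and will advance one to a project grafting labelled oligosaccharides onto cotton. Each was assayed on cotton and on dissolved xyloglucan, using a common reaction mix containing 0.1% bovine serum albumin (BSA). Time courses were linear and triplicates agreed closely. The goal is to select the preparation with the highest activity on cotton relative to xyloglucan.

The usual approach would rank the existing ratios, but 0.1% BSA can leave activity on cotton strongly suppressed, probably because enzyme sticks to fibres and reaches few chains. We could discard the best candidate for being the stickiest. Linearity and close triplicates cannot exclude this.

Before ranking, we will assay every preparation on both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, holding loading at 20 µl per 20 mg of cotton. A gain confined to cotton will indicate a surface effect, while gains on both donors will suggest stabilisation.

We will also measure retention at each concentration. Enzyme will sit on cotton overnight, humid and without acceptor, then be eluted in buffer for six hours and assayed on xyloglucan. Recovery is eluted activity divided by that of identically handled enzyme never exposed to cotton. Recovery rising with BSA will support adsorption.

Candidates will be ranked at the lowest concentration giving near-maximal cotton activity for all four, which we will report. We anticipate about 3%, although that expectation rests on one enzyme.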